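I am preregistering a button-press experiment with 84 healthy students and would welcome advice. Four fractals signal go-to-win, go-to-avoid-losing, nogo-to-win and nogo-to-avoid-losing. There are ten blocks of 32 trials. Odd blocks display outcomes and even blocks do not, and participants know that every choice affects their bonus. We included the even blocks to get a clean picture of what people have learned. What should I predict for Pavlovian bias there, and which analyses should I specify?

Register a larger bias in the even blocks. They are unlikely to be a neutral picture of learning, because hiding outcomes tends to reduce pressing for loss cues while barely affecting win cues. Allow for an increase of roughly 40%, possibly alongside slightly better overall accuracy. That figure rests on little evidence and may not carry over to your fractals, so estimate it with an interval.

Specify these steps:

1. Calculate each student's accuracy for every condition in every block. Bias is (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Keep odd and even blocks apart, and use the odd ones for comparisons with feedback-only experiments.
2. Report how all four conditions change, together with overall accuracy and go minus nogo accuracy. Your interpretation depends most on this table. Expect go-to-win to hold, go-to-avoid to worsen, nogo-to-win to improve a little and nogo-to-avoid to improve most. Extra bias can thus come from extra correct answers as well as extra errors.
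3. Fit the mixed model accuracy ~ action × valence × block type × centered block number. Assign +0.5 to nogo, avoid and no-feedback, and −0.5 to their opposites. A positive action × valence × block type term supports your prediction. Include its participant random slope if estimable, since dropping it can overstate precision.
4. Estimate the trend over blocks, because even blocks come later on average. Practice need not shrink the bias. Also compare each even block with its neighbors to catch nonlinear learning.
5. Repeat the analysis with trial-level logistic regression to see whether the effect depends on using percentages.
6. Compare learning models that let go bias, Pavlovian weight or both differ by block type, and collect ratings of perceived control.

State in advance that the interaction cannot establish a cause. Feeling less in control could strengthen Pavlovian responding, but general caution could also widen the score if go-to-win stays near ceiling.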